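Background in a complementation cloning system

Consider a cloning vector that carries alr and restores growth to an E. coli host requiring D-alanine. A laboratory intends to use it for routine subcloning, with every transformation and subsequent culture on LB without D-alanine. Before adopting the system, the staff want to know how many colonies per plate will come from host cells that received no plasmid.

A background control should match the selection. Some cell-wall auxotrophs of E. coli yield roughly tenfold more D-alanine-independent colonies on brain-heart infusion agar with sucrose and magnesium than on LB, so containment claims need both media and the higher confirmed frequency. Here, cells are only ever selected on LB, and colonies that would form elsewhere cannot enter the experiment. Carry out a transformation without DNA, using the usual cell number, recovery, wash and incubation time. Plate it on the same unsupplemented LB, and take that count as the background.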